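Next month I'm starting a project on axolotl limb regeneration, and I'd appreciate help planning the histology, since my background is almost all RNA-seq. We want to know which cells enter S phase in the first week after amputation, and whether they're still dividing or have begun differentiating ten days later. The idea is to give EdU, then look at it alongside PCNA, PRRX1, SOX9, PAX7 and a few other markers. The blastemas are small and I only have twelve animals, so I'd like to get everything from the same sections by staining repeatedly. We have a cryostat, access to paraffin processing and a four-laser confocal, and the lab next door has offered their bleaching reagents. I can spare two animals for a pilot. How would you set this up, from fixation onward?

I'd use paraffin, which generally survives repeated staining better, and detect EdU last.

1. Pulse all ten study animals identically, for example with 10 µg/g EdU intraperitoneally on days 3, 5 and 7. Collect five four hours after the last pulse and five on day 17. If bilateral amputation is approved, each animal could supply both timepoints.

2. Fix overnight in 4% PFA at 4°C. Decalcify ossified limbs in 10% EDTA for about a week.

3. Cut 5 µm longitudinal sections onto adhesive slides and bake for an hour at 60°C.

4. Retrieve in pH 6 citrate for 20 minutes at 95°C, then image the autofluorescence.

5. Stain two or three markers per round with DAPI, weakest first. Bleaching leaves antibodies attached, so use unconjugated primaries from different hosts first and direct conjugates afterwards.

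6. Bleach with your neighbours' reagents, typically 1 mg/mL lithium borohydride for 15 minutes or alkaline peroxide under light for an hour. Reimage to confirm.

7. Finish with the click reaction, which still works after borohydride, and register on DAPI. EdU clicked with AZDye 488 can survive repeated borohydride treatments, making labelled nuclei look positive for PCNA or any later marker in that channel. If you click earlier, reserve the channel from then on.

Use one pilot animal per timepoint to test antibodies, adhesion, EdU dilution and the click after bleaching, since other dyes and bleaches may behave differently. Switch to cryosections if key antibodies fail in paraffin, or adjacent sections if cartilage lifts.

Include phospho-histone H3, collagen II and myosin heavy chain, because PCNA lingers after division stops, and SOX9 and PAX7 also mark progenitors.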